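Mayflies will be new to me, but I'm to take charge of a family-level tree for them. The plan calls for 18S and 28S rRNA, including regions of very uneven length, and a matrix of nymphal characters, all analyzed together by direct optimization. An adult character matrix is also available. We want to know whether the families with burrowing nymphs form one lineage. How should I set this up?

One run won't tell me whether the answer depends on the matrix. In chelicerate rRNA under POY parsimony, switching morphological matrices can shift the alignment and wipe out a molecular clade. A structure-constrained protocol steadies those trees at equal costs. For mayflies, that gives me something to check.

I'll align to secondary-structure templates within and then across families, resolve doubtful folds with Mfold and RNAalifold, and confirm stems through compensatory substitutions. Confident sites will go in prealigned, with gaps as a fifth state. Each ambiguous region will be its own unaligned fragment, and non-homologous helices will be kept apart.

Then I'll run constrained and unconstrained searches with the nymphal matrix, and both again with the adult one, keeping all costs and weights at one. Trees from each data source alone will reveal what combination erases.

Slightly shorter unconstrained trees are expected from freer alignment, and stability won't certify accuracy. I'll rely on the constraints only if they hold up in this comparison, and I'll call the burrowing lineage unsettled if it comes and goes with the matrix.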